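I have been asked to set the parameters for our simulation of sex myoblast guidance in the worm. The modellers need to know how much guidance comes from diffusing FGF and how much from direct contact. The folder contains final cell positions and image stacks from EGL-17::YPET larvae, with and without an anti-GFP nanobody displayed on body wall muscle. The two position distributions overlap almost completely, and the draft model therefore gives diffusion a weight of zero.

That zero assumes the nanobody removed diffusing ligand, and positions cannot tell me whether it did. A trap that holds Wnt can leave EGL-17 uncaptured even though the tag is compatible. I will first look for YPET on muscle near the source. If there is none, I cannot use these animals to constrain diffusion, and I will request the following experiment.

1. We will use the ligand's own receptor as the binder. It must be EGL-15(5A), since 5B mediates LET-756 signalling.
2. We will insert one copy of Pmyo-3>egl-15(5a)::SL2::2x mKate2::PH at a safe harbour, using Cas9 and a self-excising cassette. We will then cross in the tagged ligand and Phlh-8>2x mTurquoise2::PH to outline the myoblasts.
3. I will check capture by spinning disk before examining positions. To remove gut autofluorescence, I will subtract a channel excited at 445 nm and collected near 642 nm. Muscle near the source should carry ligand only in sink animals. I will also inspect that muscle, because an intact receptor might signal.
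4. I will score both myoblasts once gonad or vulval development shows that migration should be over. Normal cells centre over the uterine cells and P6.p. I expect about half to miss, mostly on the posterior side.
5. I will quantify ligand inside each outline in a z-projection and compare genotypes by Mann–Whitney test, separately at the one-cell and eight-cell stages. Only correctly positioned cells qualify, because a distant cell could be dim simply from being distant.

I must also avoid reading half the cells arriving as half the guidance coming from contact. The sink leaves some ligand, and a little can be enough. The model should treat it as a partial reduction in supply. For a condition with no dispersal, I will ask for membrane-tethered EGL-17, which should give fully penetrant defects.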